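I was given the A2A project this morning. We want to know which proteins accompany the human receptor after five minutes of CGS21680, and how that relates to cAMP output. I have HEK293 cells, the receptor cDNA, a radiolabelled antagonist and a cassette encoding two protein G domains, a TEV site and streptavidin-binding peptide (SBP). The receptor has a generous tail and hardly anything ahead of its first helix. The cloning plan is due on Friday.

I must put the cassette on the N-terminus, even though there is no signal peptide. The tail looks roomy, but using it would cost around twentyfold in agonist potency, probably through poorer Gs coupling, and my antagonist would still bind normally. My reading frame will run protein G pair, TEV site, SBP, receptor, native stop.

I need about three stable clones and untagged controls. Saturation binding will give Kd and Bmax, letting me match expression so that spare receptors cannot flatter a clone. Then I will run complete cAMP curves. I want EC50(tagged)/EC50(untagged) near one, within clone scatter, and similar maxima.

For purification, I will use 0.1–0.5% dodecyl maltoside at 4:1 to 8:1 over protein by mass, clarify and dilute to 0.1–0.2%. IgG capture, TEV release, streptavidin capture and biotin elution follow, with untransfected cells as my blank.

I should measure surface expression too. Some partners will be chaperones on immature receptor, and I must not assume they belong to the responding pool.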